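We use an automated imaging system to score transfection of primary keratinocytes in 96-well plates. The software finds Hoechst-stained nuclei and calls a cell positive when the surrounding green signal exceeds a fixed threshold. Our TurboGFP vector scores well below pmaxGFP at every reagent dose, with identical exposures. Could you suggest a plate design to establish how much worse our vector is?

Build one more plasmid before you set up the plate: the pmaxGFP backbone carrying your exact reporter, with matching translation start context and transcript position. An image threshold loses faint cells just as a flow gate does. TurboGFP tends to give less signal than its aggregating relative in pmaxGFP, so the protein alone can lower your positive count and flatter the control.

On each plate, include equimolar doses of your vector (A), the new plasmid (B) and pmaxGFP (C). Add nonfluorescent plasmid wells to set the threshold, hold exposure constant, and repeat on different days.

Export per-cell intensity along with percent positive, and form ratios within each day. Report A/B as your vector's relative performance. B/C shows the reporter's contribution, which you need to measure because the evidence is limited and its size may differ by imaging.

If only C stands out, the insert is responsible. If A also falls short of B, try the promoter and intron first. Check whether intensities crowd the threshold, and assay uptake independently before concluding that delivery differs.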